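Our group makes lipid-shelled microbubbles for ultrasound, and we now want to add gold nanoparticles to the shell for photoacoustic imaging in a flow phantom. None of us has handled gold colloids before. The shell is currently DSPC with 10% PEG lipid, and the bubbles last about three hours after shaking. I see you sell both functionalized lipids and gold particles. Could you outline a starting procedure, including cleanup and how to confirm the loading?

I'd start with biotinylated bubbles and streptavidin-coated gold, attached after shaking. This barely changes your formulation, and coated particles tolerate saline, which aggregates bare citrate gold. Match the particles to your laser: spheres for 532 nm, or nanorods for the near infrared.

Use these conditions as a starting point:

- Prepare bubbles as usual with 90 mol% DSPC, 5% PEG lipid and 5% DSPE-PEG2000-biotin.
- Wash three times by spinning in a capped syringe at about 300 g for 3 minutes, draining the liquid beneath the floating cake and resuspending in PBS saturated with your filling gas. This removes excess biotin lipid, which would capture the gold.
- Count the bubbles, then try 1,000, 5,000 and 20,000 particles per bubble. Add the bubbles to the gold to limit bridging, and rotate gently for 20 to 30 minutes.
- Wash two or three more times, keeping the drained liquid.

Estimate loading by subtracting the gold in the washes from the amount added, using absorbance at the plasmon peak. Clear any stray bubbles first, because they scatter strongly. Run biotin-free bubbles alongside, whose cake should stay white while the loaded one becomes tinted. ICP-MS gives a firmer figure if needed.

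In the phantom, compare loaded bubbles, plain bubbles and the final wash to confirm that the signal comes from bound gold. Begin at low fluence, since strong pulses can reshape rods and destroy bubbles.

Preparation will use about half of your three hours, so set up the phantom first and recheck size and count just before imaging. Keep the gold refrigerated, never frozen, and record its spectrum on arrival, as later broadening warns of aggregation.

If you need a protein-free shell, use a thiol-terminated PEG lipid with citrate gold, although salt levels then need more care. DSPE-PEG is negative and may repel citrate gold in low salt, so if that route loads poorly, try including a cationic lipid. If the signal is weak, try larger particles, which absorb much more each.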